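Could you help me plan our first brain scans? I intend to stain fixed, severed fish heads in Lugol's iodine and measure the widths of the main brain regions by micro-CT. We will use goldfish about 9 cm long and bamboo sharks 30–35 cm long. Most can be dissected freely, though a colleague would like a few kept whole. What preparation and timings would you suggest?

The main decision concerns the eyes. You might expect artefacts only from bone or teeth, but the lenses stain heavily and can create their own. The evidence is anecdotal, though it comes from your two kinds of fish. Probably the lenses hold enough iodine to harden the X-ray beam.

1. Wherever intact eyes are unnecessary, take out both lenses before staining. Make a small cut at each corneal margin, sever the suspensory ligament and lens muscle, and lift the lens free. Leave the eye cup in place.
2. For your colleague's heads, test a matching spare. Stain and scan it intact, remove the lenses, and rescan at once with identical settings. If your regions look the same, intact eyes are fine. If streaks or distortions vanish, measure those regions in heads you can dissect.
3. Stain in 1% iodine and 2% potassium iodide (both w/v) in water, stirred at room temperature. Give a goldfish head 50 mL, changed daily, for 4 days. Give a shark head 300 mL, changed every two days, for 10 days. These timings permit segmentation, although better ones may exist.
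4. Scan at each change, looking for sharp brain edges and a fairly even interior. The goldfish cerebellum and the thickest part of the shark telencephalon lag. Olfactory bulbs need just 2 days in goldfish and 6 in sharks, and the full course can overstain the front of the brain.
5. Inspect slices near the orbits for streaks and distorted grey values.
6. Correct widths for shrinkage region by region. Expect to lose about a sixth on average, ranging from a tenth to a quarter.

Is lens removal sure to improve your scans? No. It gives usable brain images, but the artefacts might depend on your settings or never reach the brain, and it hasn't been shown to beat higher voltage, filtration or software correction. It is cheap, however, so do it for every head whose eyes you don't need.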